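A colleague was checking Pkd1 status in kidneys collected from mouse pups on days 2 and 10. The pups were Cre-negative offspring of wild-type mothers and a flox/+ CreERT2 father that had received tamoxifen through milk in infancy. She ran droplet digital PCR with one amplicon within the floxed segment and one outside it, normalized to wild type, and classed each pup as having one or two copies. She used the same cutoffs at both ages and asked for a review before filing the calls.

Her approach is sound. Age becomes a concern when tamoxifen in milk must trigger recombination in the very pups being assayed. Measured kidney deletion can then fall to roughly 1% with dosing after the first week, and leftover excised circles may make it read too low. That situation calls for measuring each induction day and confirming with a calibrated junction assay.

Here the treated animal was the father, and the pups have no Cre. Any deletion arrived through his sperm and is present in every cell from conception. No excision takes place in their kidneys, so there is neither an induction efficiency to decline nor a source of circles.

She should proceed with the routine calculation, dividing each inside/outside ratio by the wild-type ratio and multiplying by two. A result near one copy means an inherited deletion, while a result near two means the paternal allele is wild type or still floxed. That gap far exceeds normal assay scatter. She can repeat any intermediate wells and file the calls with the same cutoffs for both ages.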